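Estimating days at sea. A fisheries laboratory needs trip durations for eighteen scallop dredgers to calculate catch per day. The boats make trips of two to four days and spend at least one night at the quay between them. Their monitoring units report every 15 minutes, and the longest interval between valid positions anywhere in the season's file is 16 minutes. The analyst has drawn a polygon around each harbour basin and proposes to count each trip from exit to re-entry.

A harbour polygon can detect a port call only if a position is recorded inside it. When units fall silent near port, trips merge or are mistimed, and the missing calls must be inferred from distance, speed and gap length. Here, however, no interval exceeds 16 minutes, so every overnight stay leaves dozens of positions in the basin. The analyst should proceed as proposed. Start each trip at the exit, end it at the next entry, and subtract the times. Each boundary is known to within about one reporting interval.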